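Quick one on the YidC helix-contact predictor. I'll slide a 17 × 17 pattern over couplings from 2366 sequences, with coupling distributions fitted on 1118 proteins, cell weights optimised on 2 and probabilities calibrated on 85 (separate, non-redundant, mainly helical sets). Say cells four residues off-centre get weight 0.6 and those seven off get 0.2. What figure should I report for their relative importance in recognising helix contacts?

Let's start by marking which data determine which numbers. The 2366 sequences give us the YidC couplings, the 1118 proteins give us the coupling distributions, and the 85 turn scores into probabilities. The weights we want to interpret come from just two proteins. Calibration can make the final probabilities sensible, but it does not re-estimate those weights.

Now we draw the pattern, which has 289 cells, or fewer free parameters if we tie symmetric cells together. Two proteins may supply many residue pairs, but the windows overlap heavily and come from a limited number of helix pairings, perhaps a few dozen. Their particular crossing angles, helix lengths and alignment quality will shape the fit. Neighbouring cells also carry correlated information, so the optimiser can trade weight between them with little change in performance.

How much movement would matter? If we shift each weight by only 0.1, the ratio runs from about 1.7 to 7. Shifts of that size or larger are entirely plausible with a different pair of proteins. Helical periodicity gives us reason to expect signal at both four and seven residues, and perhaps more at four, but it does not give us a factor of three. Even a stable weight would not directly measure importance, because a cell's contribution also depends on how its input varies and what other cells already capture.

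So we should not report a threefold difference in importance. We can list 0.6 and 0.2 as model settings fitted on two proteins, and the predictor may still work well. To get a defensible figure, we would refit on many proteins, resample whole proteins to check stability, and measure the loss in held-out precision when each offset class is removed and the model refitted. Until then, their relative importance is undetermined.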